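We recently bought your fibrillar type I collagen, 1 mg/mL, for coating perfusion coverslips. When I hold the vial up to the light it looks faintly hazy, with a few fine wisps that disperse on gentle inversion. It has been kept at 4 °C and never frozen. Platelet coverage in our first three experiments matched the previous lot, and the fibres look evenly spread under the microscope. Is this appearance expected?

Yes, that appearance is expected. Fibrillar type I collagen is a suspension of fibres, so a faint haze and fine wisps that disperse on inversion are normal. Your matching platelet coverage and even coating are good evidence that it is performing properly, and you can carry on using it.

To keep the coatings consistent:

1. Invert the vial gently several times before each withdrawal, since the fibres settle on standing.
2. Dilute only what you need that day in the recommended diluent, because neutral buffers can encourage clumping, and mix again just before coating.
3. Keep storing it tightly capped at 4 °C, away from the back wall of the fridge, where it could freeze.
4. Use clean, sterile tips, and avoid filtering or centrifuging it, as both remove fibres.

It is worth saving an image of your current coating with the lot number, as a reference for future vials. You would only need to contact us if you saw clumps that no longer disperse, a marked change in cloudiness or colour, or an unexplained fall in platelet coverage across donors. In that case, send us the lot number and a photograph of the vial.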